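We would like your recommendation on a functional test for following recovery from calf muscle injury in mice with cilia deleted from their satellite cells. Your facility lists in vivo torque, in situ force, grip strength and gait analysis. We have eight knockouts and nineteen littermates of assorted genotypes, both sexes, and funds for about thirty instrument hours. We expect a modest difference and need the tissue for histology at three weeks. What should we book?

Book in vivo plantarflexor torque. It follows each mouse through recovery and preserves the tissue, while grip and gait would probably miss a modest difference.

Test all eight knockouts and eight sex-matched, tamoxifen-treated littermates, ideally driver-only, otherwise Cre-negative. Leave out Cre-positive heterozygotes. If your gene is Ift88, losing one allele in satellite cells can reduce ciliation and slow recovery, so counting them as controls could hide a modest difference.

Measure before injury and on days 7, 14 and 21. At about 20 minutes each, that takes roughly 21 hours, leaving nine for setup, practice and repeats. Record a torque-frequency curve from 10 to 150 Hz, blinded and with consistent electrode placement. Compare peak torque relative to each mouse's baseline, using a mixed model.

Harvest straight after the last session. In situ force is terminal, so choose it only if you need an individual muscle's specific force more than the recovery curve.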